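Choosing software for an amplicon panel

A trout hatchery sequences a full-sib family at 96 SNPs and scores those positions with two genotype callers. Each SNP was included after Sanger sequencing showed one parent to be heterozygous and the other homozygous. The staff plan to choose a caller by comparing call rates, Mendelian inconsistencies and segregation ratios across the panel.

Every scored position has independently confirmed parental genotypes that make it segregate. This matters because, during SNP discovery, heterozygote overcalling creates false variants at monomorphic sites, which comparisons of segregating markers overlook. This panel contains no such sites, so the planned comparison is sound. For each caller, count offspring homozygous for the allele that only one parent carries, and check that heterozygotes and expected homozygotes occur at about 1:1. Repeat at several quality cutoffs, and prefer the caller with fewer inconsistencies at a comparable call rate.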